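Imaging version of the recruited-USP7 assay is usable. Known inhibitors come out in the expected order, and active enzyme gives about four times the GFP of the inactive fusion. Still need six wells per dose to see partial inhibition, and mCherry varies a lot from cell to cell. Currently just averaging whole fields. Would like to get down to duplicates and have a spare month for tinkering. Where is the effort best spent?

Spend it on per-cell analysis, starting with the images you already have. Assuming mCherry reports fusion expression, field averages are mixing inhibition with transfection differences.

Segment in CellProfiler or Cellpose, subtract background and plot GFP against mCherry. Choose a fixed mCherry window where active and inactive fusions separate but GFP hasn't plateaued, since excess enzyme hides partial inhibition. Take median GFP per well, aiming for 500 to 1,000 gated cells, and add Hoechst to future plates for easier segmentation.

Then resample pairs from your six replicates to see whether duplicates recover the partial effects, and confirm on a fresh plate. If they don't, use the remaining weeks to make a low-MOI lentiviral pool sorted for narrow mCherry expression, or simply sort your line if it's already stable.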